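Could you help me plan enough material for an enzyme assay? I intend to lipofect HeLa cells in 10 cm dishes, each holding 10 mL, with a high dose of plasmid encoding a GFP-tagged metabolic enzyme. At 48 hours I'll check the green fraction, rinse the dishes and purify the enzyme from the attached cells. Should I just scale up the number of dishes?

Keep the producing cells alive before you multiply dishes. Lipofection can kill more than half of them, much of it through caspase-dependent apoptosis, and your rinse would discard the evidence. Give each dish 20 µL of 50 mM Q-VD-OPh in DMSO, making 100 µM, 20 minutes before the complexes. Keep this caspase inhibitor present until harvest. It improves survival and can roughly triple the share of HeLa cells that look green by microscopy. Enzyme recovery need not rise in proportion, so set your dish number from what one treated dish yields.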